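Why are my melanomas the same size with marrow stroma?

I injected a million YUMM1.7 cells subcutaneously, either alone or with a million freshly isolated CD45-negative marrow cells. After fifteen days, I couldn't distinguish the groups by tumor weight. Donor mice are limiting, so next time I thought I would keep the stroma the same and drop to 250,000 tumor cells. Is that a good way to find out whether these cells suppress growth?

Cut the stroma to 100,000 cells and keep the million tumor cells, before changing anything else. Fresh marrow stroma can suppress less as you add more. An effect that is obvious at one stromal cell per ten tumor cells may barely show at your present ratio and disappear at two to one. Your proposal would take you to four to one, even further from the promising range. Nobody has established why this happens.

Use about twelve mice per group and weigh tumors at around two weeks. Include tumor cells alone, plus a group given 100,000 CD45-positive cells to test specificity. You don't need extra purification or expansion yet, and the lower dose will spare donors.

Results vary between labs, and the dose pattern comes from a single model, so verify it in your line. If marrow allows, run ratios of 1 and 2 beside 0.1, and consider 0.03. Repeat whichever works best. If none does, report the null for those particular doses.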